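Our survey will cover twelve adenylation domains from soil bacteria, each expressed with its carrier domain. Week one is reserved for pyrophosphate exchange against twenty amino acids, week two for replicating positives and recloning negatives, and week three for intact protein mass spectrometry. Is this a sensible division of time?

Review: The schedule lets an indirect signal decide what is broken. Such signals overlook activity that fails their own additional demands. In fly ovaries, a genetic switch can silence genes in cells where its fluorescent reporter is invisible, probably because glowing takes stronger activity.

Exchange additionally demands that adenylation run backwards. A functional fungal domain can be silent, probably for that reason. For bacterial domains this is only a suspicion, but you could spend week two replacing good proteins.

Begin that week by rescreening negatives across the panel with hydroxylamine trapping, which requires only forward chemistry. Allow 16 hours with 150 mM hydroxylamine, then read the iron complex at 540 nm against blanks. Postpone recloning until both assays fail. In week three, limit amino acid and ATP to about two equivalents, because multiple attachments can conceal the single-residue shift.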